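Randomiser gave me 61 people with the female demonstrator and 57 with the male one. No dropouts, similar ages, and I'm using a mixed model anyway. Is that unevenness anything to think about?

No, 61 versus 57 is an entirely ordinary result of simple randomisation. With 118 people, you'd get a split at least that uneven most of the time, and the loss of power compared with 59 in each group is negligible. Your mixed model handles unequal group sizes, so keep everyone, report the two numbers and carry on with the planned analysis.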